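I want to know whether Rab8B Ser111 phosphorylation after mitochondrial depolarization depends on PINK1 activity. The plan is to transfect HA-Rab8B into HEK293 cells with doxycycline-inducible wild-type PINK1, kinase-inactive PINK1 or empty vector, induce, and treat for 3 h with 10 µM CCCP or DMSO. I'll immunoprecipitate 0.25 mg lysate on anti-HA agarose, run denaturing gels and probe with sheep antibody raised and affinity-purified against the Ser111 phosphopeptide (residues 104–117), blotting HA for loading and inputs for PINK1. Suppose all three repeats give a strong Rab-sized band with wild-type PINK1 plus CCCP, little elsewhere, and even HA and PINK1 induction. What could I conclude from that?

Your reading rests on what the sheep antibody recognizes, so I would first consider binding to unphosphorylated Rab8B. Phosphopeptide purification can leave some antibodies against the peptide backbone, but their signal would follow HA and appear in every lane. With even HA and a strong band in only one condition, that contribution must be small. The same pattern argues against light chain from the anti-HA agarose, which runs near Rab8B but would be shed equally throughout.

Recognition of another phosphosite is harder to exclude formally, but it requires several coincidences. The site would have to be on Rab8B or a similarly sized protein recovered with it, respond to both active PINK1 and CCCP, and resemble residues 104–117 enough to bind strongly. Rab8B Thr72 has a different surrounding sequence. Phospho-ubiquitin would have the right dependence, but its sequence also differs, and attachment to Rab8B would shift the band by roughly 8 kDa. After an HA pulldown and a denaturing gel, Ser111 is much the likeliest source. An S111A lane would be a simple confirmation of the assignment, and I would expect it to lose the band.

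You could conclude that CCCP-induced depolarization promotes Rab8B Ser111 phosphorylation in these cells, and that this depends on PINK1 kinase activity. The equally induced kinase-inactive line is the key comparison, because it shows that PINK1 protein alone is insufficient. A faint CCCP-induced band in the controls would be compatible with endogenous PINK1 in HEK293 cells. Keep the claim to tagged Rab8B with induced PINK1, and describe the phosphorylation as PINK1-dependent, since an intermediate kinase or an inhibited phosphatase would give the same result as direct phosphorylation by PINK1.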